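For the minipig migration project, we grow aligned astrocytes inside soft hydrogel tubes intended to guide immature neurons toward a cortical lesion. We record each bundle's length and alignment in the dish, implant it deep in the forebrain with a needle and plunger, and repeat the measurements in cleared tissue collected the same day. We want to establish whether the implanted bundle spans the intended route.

1. Seal a snug polymer sleeve at one end and cut three axial slits through the seal so it will rupture.
2. Slip it, sterile, over the loaded needle. Without it, brain entering during insertion can shorten the bundle, however gently you release it.
3. At final depth, steady the needle and draw the sleeve back to burst the seal and free the outlet.
4. Remove both while anchoring the plunger, leaving the bundle extended.
5. Check initial implants against their culture images, because limited rat experience may not transfer to pigs.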